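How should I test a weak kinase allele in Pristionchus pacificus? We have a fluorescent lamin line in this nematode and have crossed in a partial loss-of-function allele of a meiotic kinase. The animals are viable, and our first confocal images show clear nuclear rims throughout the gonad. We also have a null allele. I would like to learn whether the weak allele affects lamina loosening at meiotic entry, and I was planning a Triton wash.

Best answer: A Triton wash is the customary test, but alone it can make a weak allele look normal. Residual phosphorylation may be enough for detergent to remove lamin, yet too little for lamin to move normally into the nucleoplasm. Make that movement a main readout, measured in unwashed gonads.

1. Prepare identically tagged wild type, weak allele and null, each with and without detergent. The null is your candidate resistant control.
2. In unwashed gonads, locate mitotic and transition-zone nuclei. Look for crescent-shaped chromatin, using position as a guide if a mutant lacks crescents.
3. Take one equatorial confocal plane per nucleus, since projections blend edge and center. Make sure the faint interior registers above background.
4. From mean intensities, obtain Q = (rim − background)/(interior − background).
5. Reduce each gonad to D = mean transition-zone Q/mean mitotic Q. An inward shift gives a value below 1.
6. Compare D directly between genotypes, with one value per gonad. Choose the number of gonads from the variance in a pilot.
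7. Give the other gonads five minutes in PBS with 0.5% Triton X-100, then ten minutes in 2% formaldehyde. Wash and image within a day.
8. Report their meiotic rim intensity as a percentage of the same gonad's mitotic rim intensity. Check that wild type loses signal at entry and regains resistance by mid-pachytene, while the null keeps its signal.

If D moves toward 1 and lamin resists the wash, loosening is strongly impaired. If D rises but lamin washes out normally, you have a partial defect that Triton alone would have missed. If neither changes, report no detectable effect. Viability does not settle the question.

The evidence for the ratio's extra sensitivity is thin and comes from C. elegans, with no established cutoff. Verify that your controls separate in both assays. Neither measures stiffness or demonstrates phosphorylation of any site.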